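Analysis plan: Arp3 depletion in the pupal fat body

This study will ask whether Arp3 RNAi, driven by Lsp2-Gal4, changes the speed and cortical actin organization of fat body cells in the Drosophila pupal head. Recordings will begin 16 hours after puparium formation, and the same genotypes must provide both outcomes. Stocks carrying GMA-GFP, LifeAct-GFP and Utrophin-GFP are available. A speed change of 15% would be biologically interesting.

Both arms will carry LifeAct-GFP, which does not significantly affect speed in this system. Neither image quality nor precedent will guide selection, because GMA-GFP perturbs speed without the visible abnormalities that accompany slowing by Utrophin-GFP. Since expression level may matter, we will first track nuclear mCherry with and without our insertion, using about 20 pupae each and matching driver, region and frame interval. Bias will be estimated as (reporter speed / control speed) − 1, with a pupa-level confidence interval. Proceeding requires bias well below 15% and normal actin waves on confocal imaging.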